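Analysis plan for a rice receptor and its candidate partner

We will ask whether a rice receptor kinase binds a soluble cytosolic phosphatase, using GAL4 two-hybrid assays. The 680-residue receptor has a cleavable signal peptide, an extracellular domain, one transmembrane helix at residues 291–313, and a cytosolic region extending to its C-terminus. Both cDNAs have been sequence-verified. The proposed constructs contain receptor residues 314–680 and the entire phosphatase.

Removing a membrane helix is a particular concern for tail-anchored proteins, which have a cytosolic body and a single helix within roughly the last 40 residues. Their anchor region can be needed for a two-hybrid signal, so they should be tested intact. Here, the helix is followed by more than 360 cytosolic residues and preceded by an extracellular domain. This is a type I receptor, and its partner has no anchor. The conventional cytosolic-domain design is appropriate, and we will proceed as proposed.

1. We will clone receptor residues 314–680, including the juxtamembrane segment, and the complete phosphatase. Each will be fused behind the GAL4 DNA-binding domain and, separately, the activation domain. All junctions will be sequenced.
2. Each fusion will be paired with the opposite empty vector to detect autoactivation. If a bait gives weak background growth without histidine, we will use the lowest concentration of 3-aminotriazole that suppresses it.
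3. Both orientations will be transformed alongside a known interacting pair and pairings with an unrelated soluble protein. Medium lacking leucine and tryptophan will select for the plasmids.
4. Three independent transformants per pairing will be adjusted to equal density and spotted in tenfold dilutions. We will score histidine and adenine selection after three to five days at 30 °C, with plasmid-selection plates confirming viability.
5. Immunoblots will establish whether each fusion accumulates at the expected size. An absent fusion makes its negative result uninterpretable.
6. We will call an interaction when growth is reproducible under both selections and the matching negative controls remain blank. Growth on histidine selection alone will be reported as provisional.
7. Positives will be followed by co-localization and reciprocal co-immunoprecipitation in rice protoplasts, using the complete receptor. A negative will be reported as no interaction detected, since binding could depend on phosphorylation that does not occur in yeast.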